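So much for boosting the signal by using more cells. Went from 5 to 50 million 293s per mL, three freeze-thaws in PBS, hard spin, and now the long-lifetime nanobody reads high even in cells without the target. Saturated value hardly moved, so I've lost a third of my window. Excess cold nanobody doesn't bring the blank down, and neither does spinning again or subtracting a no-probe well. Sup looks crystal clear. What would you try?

I'd try a nuclease first. Clear supernatant still holds DNA and RNA, and you now have ten times more. They may slow the free probe by raising viscosity or binding cationic dyes and basic nanobodies. Cold nanobody wouldn't block that, and a long-lifetime dye reports even a little slowing, while the already slow complex changes much less.

Lyse in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Add Benzonase, starting at 50 to 100 U/mL, for 90 minutes at 37 °C, then spin at 20,000 g for 20 minutes at 4 °C. To confirm the cause, compare probe in buffer and in target-free lysate incubated with and without enzyme. Increase dose or time until the blank stops falling. Check by western that your target stays intact and soluble, and digest colder if it doesn't.

If the blank stays high, suspect nonspecific binding to other lysate components. Try these in digested lysate, each with a matching buffer control:

1. Raise NaCl to 300 to 500 mM to weaken electrostatic binding, only after digestion because salt inhibits Benzonase.
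2. Add 0.05% Tween 20 for hydrophobic sticking.
3. Test unreactive free dye and an irrelevant nanobody with the same label. A large rise with free dye implicates the label, while a rise only with the conjugate suggests protein sticking or viscosity. Subtracting the irrelevant nanobody's reading corrects the offset but won't restore your window.

Check that any fix preserves the saturated signal. Otherwise, run 5, 10, 20 and 50 million cells per mL with and without target, and pick the best separation relative to noise. Make your standards and detection-limit blanks in identically digested target-free lysate at that density, which also matches viscosity.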